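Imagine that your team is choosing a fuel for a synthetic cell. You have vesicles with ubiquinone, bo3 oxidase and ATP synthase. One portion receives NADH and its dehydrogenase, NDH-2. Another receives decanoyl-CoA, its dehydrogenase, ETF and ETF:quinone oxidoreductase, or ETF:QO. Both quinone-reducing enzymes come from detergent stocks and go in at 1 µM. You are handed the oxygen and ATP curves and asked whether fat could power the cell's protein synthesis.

You cannot budget from those curves yet. Finished vesicles can tolerate that much NDH-2, whereas ETF:QO can depress ATP synthesis at half the dose, probably by letting protons escape. Oxygen still disappears, so you would blame the fuel for an assembly fault.

Remake the vesicles, putting synthase, oxidase and ETF:QO into cholate-treated liposomes before taking the detergent out. Preparations differ, so confirm that NADH yields as much ATP with ETF:QO built in as without it. Then base your budget on the gramicidin-sensitive ATP from decanoyl-CoA, which may still be modest.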